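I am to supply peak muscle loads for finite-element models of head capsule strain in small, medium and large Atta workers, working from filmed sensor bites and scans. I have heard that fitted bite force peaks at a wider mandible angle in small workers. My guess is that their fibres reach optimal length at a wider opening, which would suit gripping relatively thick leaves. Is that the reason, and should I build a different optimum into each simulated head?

It could be, but I can't treat it as known. In one leaf-cutter species the fitted peak does lie wider in small workers, and they also bite the plates at wider angles. If only the optimum is allowed to vary, higher stress, fuller activation or a broader force-length curve in small ants could produce the same apparent shift. Fitted peaks can even land below any measurable gape.

I still need to correct for angle, since raw bites may understate peak loads unevenly across sizes. After standardising for sensor geometry and bite position, I'll fit a common optimum, separate optima, and a common optimum with size-dependent stress or curve shape. Dividing each force by its modelled fraction of peak gives three force-mass relations, which the scanned lever arms convert into muscle loads.

If those agree, or one model clearly wins on withheld bites and peaks within the filmed angles, the simplest best predictor sets my loads. If the bites can't decide, I'll run every head at its lowest and highest load and deliver strain as a range.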